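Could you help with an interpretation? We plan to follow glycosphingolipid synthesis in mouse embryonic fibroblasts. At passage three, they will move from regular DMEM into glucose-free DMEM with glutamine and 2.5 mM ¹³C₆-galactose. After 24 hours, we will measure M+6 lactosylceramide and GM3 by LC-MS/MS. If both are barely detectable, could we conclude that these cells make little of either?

Your labeling step also changes the cells' diet. When a medium is pared down to suit a measurement, it may stop supporting the activity being measured. Retinal pigment cells in clear buffer, for example, raise their nitric oxide signal under red light when given pyruvate, but seem unresponsive without fuel.

Your missing fuel is glucose, so capable cells could look inactive. Human fibroblasts reportedly label much less in low-glucose or glucose-free medium, probably because lost synthesis outweighs any gain in tracer enrichment. That evidence is qualitative, and for mouse cells it is only grounds for suspicion.

Before concluding anything, run a 24-hour pilot at 0, 5 and 25 mM glucose, holding the tracer at 2.5 mM. Compare labeled amount per milligram of protein as well as labeled fraction. Monitor M+12 too, since both hexoses can acquire label: in human fibroblasts, that form exceeds 70% of labeled lactosylceramide and GM3 even in high glucose. Use 25 mM glucose unless the pilot favors less.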